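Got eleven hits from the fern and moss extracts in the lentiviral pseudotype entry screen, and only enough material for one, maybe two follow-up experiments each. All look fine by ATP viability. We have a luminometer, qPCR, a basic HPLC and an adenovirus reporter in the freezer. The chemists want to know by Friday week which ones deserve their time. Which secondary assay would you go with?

I'd run the same lentiviral backbone pseudotyped with VSV-G, side by side with your target pseudotype. Only the envelope differs, so this one counterscreen exposes extracts that hit luciferase, reverse transcription, integration or membranes generally. If VSV-G was your target, use amphotropic MLV envelope instead.

Use the same cells and timing, matched luciferase signals, and six threefold dilutions in duplicate, starting at your screening concentration. Include a reverse transcriptase inhibitor such as nevirapine, which should block both. Favour extracts that are about tenfold more potent against the target, and treat threefold as borderline. Make the particles now if you have none, since production and readout take about a week.

If you can't get them in time, use the adenovirus reporter. It flags general cell effects, and luciferase inhibition if the enzyme is the same, but misses lentiviral enzyme inhibitors and envelope disruption.

Order pheophorbide A too, as traces of this common chlorophyll breakdown product can inactivate enveloped viruses. That may not hold in your assay, so include a curve of it under the same lighting. If it's active, quantify it in each hit by HPLC at 650 nm, and favour those that inhibit more than their content predicts.

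Spend the second experiment on tannin removal for the survivors, because ferns are often rich in proanthocyanidins, which can look selective. Treat an aliquot with PVPP or polyamide and retest it beside a mock-treated one, running a few microlitres of each on the HPLC. Give the chemists the selective extracts that stay active first. Keep those that lose activity in reserve, as these resins also remove some smaller phenolics.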